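To find out whether worm embryos can assemble their DNA-unwinding enzyme, people block its removal and look for it on chromosomes in mitosis. Unfortunately, enzyme that was built but never switched on can be missing by then too, possibly because it's less stable. They end up blaming the wrong step.

Now think of detecting antibiotic exposure from the bacteria in fish-tank water. At the end of dosing, treated tanks stand apart from that day's controls. A week later they may not, possibly because the water has been replaced. In embryo and tank alike, the thing you want to see has a limited lifetime.

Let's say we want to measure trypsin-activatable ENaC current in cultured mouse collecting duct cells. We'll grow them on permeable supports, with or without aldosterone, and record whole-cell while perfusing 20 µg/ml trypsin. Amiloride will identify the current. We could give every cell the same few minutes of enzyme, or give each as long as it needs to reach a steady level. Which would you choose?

Notice that the second option lets time run on after the trigger, and anything that undoes the response gets that time as well. The steady trace would be our mitotic chromosome, or our week-old tank sample.

In freshly dissected mouse tubules, this current usually peaks within three to five minutes and then sinks, probably because channels are degraded. In the early collecting duct it also creeps upward with no enzyme at all. We can only suspect that cultured cells do likewise, but if so, waiting would lose real activation and add a different amount of drift to every cell.

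So choose the fixed time, and establish it in a pilot. Cycle four micromolar amiloride every two minutes in treated and mock-treated cells, and overlay the curves. Real activation should pull rapidly away from the mock trace. Plan to read at plus three minutes, moving that for every group if the pilot peaks elsewhere. Then keep cycling in all your recordings, normalize to minus one minute, and subtract the mean mock value for the same time and hormone treatment.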